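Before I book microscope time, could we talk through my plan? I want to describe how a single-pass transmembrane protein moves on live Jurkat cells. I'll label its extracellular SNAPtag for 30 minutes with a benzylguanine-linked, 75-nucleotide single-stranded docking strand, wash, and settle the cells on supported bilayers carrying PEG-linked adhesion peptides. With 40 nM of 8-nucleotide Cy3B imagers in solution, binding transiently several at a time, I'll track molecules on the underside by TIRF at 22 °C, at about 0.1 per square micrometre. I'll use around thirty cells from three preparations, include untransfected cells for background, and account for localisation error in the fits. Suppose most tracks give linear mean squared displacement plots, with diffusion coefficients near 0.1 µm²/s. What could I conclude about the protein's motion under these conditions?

If the diffusion coefficient proved misleading, the likely unseen step would be labelling, because untransfected cells and localisation corrections cannot reveal whether the DNA slows its carrier. Drag can be sized directly. A 75-nucleotide strand with several imagers has a hydrodynamic radius of roughly 5 nm and would diffuse freely at around 40 µm²/s. Its friction is therefore about 0.25% of that implied by 0.1 µm²/s. Even a tenfold increase in the narrow gap beneath the cell would add only a few percent.

Snagging would have to be frequent and occupy a substantial share of each track to matter. The strand is flexible and negatively charged, with little reason to stick to the similarly charged glycocalyx or a PEG-bearing bilayer. Prolonged catches would also produce pauses or flattened displacement plots. Very brief ones are not excluded, but nothing here makes them likely.

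The reasonable conclusion is that most tracked molecules undergo effectively Brownian lateral diffusion at about 0.1 µm²/s, a plausible value for a single-pass protein in a plasma membrane. This describes the tagged protein on the adhered underside at 22 °C over the measured timescales, and leaves open faster or smaller-scale interactions that average into that coefficient.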